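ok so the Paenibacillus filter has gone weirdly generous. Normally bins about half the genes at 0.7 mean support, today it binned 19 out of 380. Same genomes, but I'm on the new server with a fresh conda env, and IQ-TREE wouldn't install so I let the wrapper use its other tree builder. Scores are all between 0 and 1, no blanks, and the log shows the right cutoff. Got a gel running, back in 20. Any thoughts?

It's very likely the change of tree builder. The fallback is probably FastTree, which reports SH-like local supports from 0 to 1. Your 0.7 cutoff was presumably chosen for IQ-TREE's SH-aLRT supports, which the wrapper rescales to the same range. FastTree's averages tend to run much higher, possibly because its fixed model fits less well and overstates support. So the scores look normal and the cutoff is applied correctly, but weak genes get through. Hold off concatenating the 361 survivors.

When the gel's done, check the log for the program it actually called. If you still have an old run, plot old against new mean support for each gene. An upward shift on identical alignments would pretty much settle it. If alignment lengths or sequence counts have changed too, the fresh env may have brought in a different aligner or trimmer, so compare conda list between servers and pin the old versions.

The fix is to get IQ-TREE back, since more thorough FastTree searching won't close the gap. Try it in its own env with conda create -n iqtree -c conda-forge -c bioconda iqtree, pinned to your old version. If conda still refuses, unpack the precompiled Linux binary from the IQ-TREE GitHub releases and put it on your PATH, which needs no admin rights. The executable may be called iqtree, iqtree2 or iqtree3, so the wrapper might need a symlink to find it. Test about 20 genes with your old settings, including some it used to bin, then run all 380 into a fresh folder so today's trees don't get reused. You should be back to losing about half, give or take a few borderline genes.

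If it won't run there at all, build the trees on the old server. Failing that, use double-precision FastTree and try recalibrating. Take about 50 representative genes with old IQ-TREE scores and find the higher cutoff that best reproduces those decisions. It may not carry over, so check it on other genes, and wait for IQ-TREE if the rankings differ a lot. Without old scores, rank the genes by FastTree support and keep the top half, though that won't be quite the same set. Either workaround needs noting in your methods. I'd also make the wrapper stop whenever IQ-TREE is missing, and print the builder, version, model and fraction retained beside the cutoff.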